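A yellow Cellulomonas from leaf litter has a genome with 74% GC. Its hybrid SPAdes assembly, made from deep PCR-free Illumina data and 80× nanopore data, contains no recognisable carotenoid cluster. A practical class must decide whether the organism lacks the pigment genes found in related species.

**1. Could the genes still be there?**
Yes. SPAdes builds on short reads, which can underrepresent extremely GC-rich regions. Even plentiful long reads may not restore the omitted clusters.

**2. How can the class find out?**
They should build a nanopore-only assembly, polish with short reads if needed, and compare both assemblies with the relatives' genes by nucleotide alignment. Raw long reads must also support any claim of absence.

**3. Does every hybrid have this problem?**
No. Outcomes vary across laboratories, and hybrids can be nearly complete at roughly 30–68% GC. The class must test this genome directly.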